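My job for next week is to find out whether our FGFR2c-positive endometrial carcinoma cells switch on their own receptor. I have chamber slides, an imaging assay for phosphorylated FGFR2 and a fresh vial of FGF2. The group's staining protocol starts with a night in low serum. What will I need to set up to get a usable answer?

That first step worries me. Starvation can strip such cells of much of their FGF2 and their basal phosphorylation, the first loss probably driving the second. Added FGF2 still works afterward, so I could have a beautiful control and a misleading negative. Since the outcome varies from lab to lab, I have to see how ours behave.

I'll leave half the slides in 10% serum and move half to 0.5% for 16 hours. Each half needs four 30-minute treatments: vehicle, 300 nM infigratinib, 10 ng/mL FGF2 with vehicle, and FGF2 with infigratinib. Everything gets 5 µg/mL heparin sulphate. I'll score only what the inhibitor removes, and stain spare, unstimulated chambers from both halves for FGF2.

A signal in serum won't tell me who made the ligand, so the word "autocrine" must wait for a controlled FGF2 knockdown and rescue.

If both halves lack basal signal, I'll verify the FGF2 response before writing "none detected." If ligand and signal survive the night, I'll use low serum. If the signal falls, I'm staying in 10%.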